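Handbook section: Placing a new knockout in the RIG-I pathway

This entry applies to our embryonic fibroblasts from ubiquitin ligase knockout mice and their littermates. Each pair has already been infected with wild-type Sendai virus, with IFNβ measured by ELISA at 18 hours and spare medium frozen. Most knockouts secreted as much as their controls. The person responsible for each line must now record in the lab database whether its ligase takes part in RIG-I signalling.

1. Enter "secretion unchanged with this virus, dose and time; role open". Wild-type Sendai exposes the loss of a core component such as MAVS, but can induce full interferon in cells lacking a partial contributor such as TRAF6.

2. Change the stimulus, which matters most. Infect both genotypes with wild-type and established C- or V-deficient Sendai at matched doses and times. Strains lacking these interferon antagonists can uncover a partial loss. Include Newcastle disease virus as an unrelated trigger, and transfected in vitro-transcribed double-stranded RNA because it brings no viral proteins. Transfect long poly I:C to examine MDA5.

3. Assay IL-6 with IFNα and IFNβ, beginning with the frozen medium, because NF-κB can fail while interferon holds up. Confirm low IL-6 through NF-κB DNA binding or IκBα transcripts.

4. Examine both IRF3 and IRF7, since IRF3 may dimerise normally when interferon is reduced. Follow IFNα transcripts other than α4, which depend on IRF7. Collect early samples and secreted protein, as the transcript difference can reverse by 24 hours.

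5. Express IRF7 equally in both genotypes to assess phosphorylation, because resting fibroblasts have little. Divide phospho-IRF7 at each time by total IRF7 at time zero, since stimulation degrades the protein.

6. Restore the ligase and repeat a stimulus that exposed the defect, to exclude an unrelated difference between lines. Also measure viral replication to learn whether the defect weakens antiviral control.

7. Update the database. Rescuable defects with several stimuli support a contribution, and leftover interferon suggests a parallel route. Normal results throughout support dispensability in these fibroblasts, although redundancy is possible.

The evidence for this masking is thin, resting on one adaptor in mouse fibroblasts. Its frequency and usual size are unknown, and viral antagonism is only a plausible cause. Step 2 checks whether it affects your line.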